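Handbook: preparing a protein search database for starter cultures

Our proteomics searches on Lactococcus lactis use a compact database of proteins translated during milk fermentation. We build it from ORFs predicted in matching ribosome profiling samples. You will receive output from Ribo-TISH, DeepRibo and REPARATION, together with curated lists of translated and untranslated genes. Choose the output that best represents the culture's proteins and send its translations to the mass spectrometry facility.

1. Check that candidates recover most of each gene before exporting anything. Ribo-TISH often predicts only a short nested piece of a bacterial gene. Such a piece can match the stop codon perfectly while leaving most of the protein's peptides out of your database.

2. Score coding regions by reciprocal overlap, which rejects both truncated and overlong entries:

   `bedtools intersect -u -s -f 0.7 -r -a curated_on.bed -b candidate.bed | wc -l`

   Dividing by the number of translated genes gives sensitivity.

3. Report results for `-f 0.01` and `-f 0.9` too, since 70% is not a proven optimum. A large loss at stricter settings suggests truncation, which you should confirm in a genome browser.

4. Require each matching pair to share a stop as well, because the wrong frame yields the wrong protein.

5. Calculate the fraction of untranslated genes left unmatched, because poor specificity pads the database.

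6. Choose using sensitivity and specificity at 70%, then export. Mark N-termini as provisional, since overlap cannot verify starts.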